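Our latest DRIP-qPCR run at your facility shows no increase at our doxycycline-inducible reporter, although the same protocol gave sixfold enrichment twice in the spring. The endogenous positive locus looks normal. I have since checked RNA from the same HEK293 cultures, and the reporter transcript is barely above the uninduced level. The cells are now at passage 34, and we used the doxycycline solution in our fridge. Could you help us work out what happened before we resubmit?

Your RNA result points to failed induction, and the normal positive locus suggests that the DRIP itself worked. There are three likely causes, in this order:

1. The doxycycline has degraded, as it does over weeks in the fridge. Make a fresh 1 mg/ml stock in water and store single-use aliquots in the dark at −20 °C.

2. The reporter or transactivator has been silenced or lost by passage 34. Thaw an early vial, ideally from the spring stocks, and maintain the appropriate selection.

3. The serum has changed. Tetracycline contamination can raise the uninduced level and hide induction. This applies only if your baseline is higher than in spring, in which case use tetracycline-free serum.

To tell them apart, treat current and early-passage cells with no, old or fresh doxycycline at your spring dose and timing, then run RT-qPCR. If fresh drug rescues the current cells, it was the stock. If only early cells respond, replace the culture. If neither responds, check transactivator expression and the RT-qPCR assay against spring RNA before rederiving the line.

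Please resubmit once induction is back to its spring level, with uninduced and induced samples and enough material for RNase H controls. Check RNA from that same harvest before sending it, so that you don't spend another DRIP run on uninduced cells.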